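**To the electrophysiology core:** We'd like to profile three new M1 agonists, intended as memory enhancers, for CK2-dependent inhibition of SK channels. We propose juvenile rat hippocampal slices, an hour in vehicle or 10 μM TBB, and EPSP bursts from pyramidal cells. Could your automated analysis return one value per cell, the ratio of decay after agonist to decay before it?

**Reply:** That ratio would treat everything a blocker changes as evidence about one pathway. Wherever a blocker also reaches another contributor to the signal, the two become confounded. Binding assays have this trouble: an unlabelled competitor can remove some peptide-tagged antibody fragment from nominally receptor-free cells, for uncertain reasons, and that loss gets counted as receptor binding.

Here the extra contributor may be NMDA receptors. CK2 inhibitors can prolong EPSPs even under SK blockade, so an agonist that still inhibits SK could score near 1 in TBB. The ratio discards the elevated baseline, and all three compounds might be mislabelled CK2-dependent.

Published results are mixed, so book a pilot in which TBB is washed on for 20–30 minutes, with and without prior apamin. For the profiling, we recommend voltage-clamped tail currents, ending each recording in 100 nM apamin. Your one value per cell would be (I_agonist − I_apamin)/(I_baseline − I_apamin). We would compare it between TBB and vehicle, with confidence intervals, looking for a shift toward 1.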